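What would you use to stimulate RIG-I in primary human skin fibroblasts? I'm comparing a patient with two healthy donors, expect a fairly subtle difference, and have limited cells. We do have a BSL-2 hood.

I'd transfect a short 5′-triphosphate hairpin RNA, such as 3p-hpRNA, because it is RIG-I specific and easy to titrate below saturation.

Seed about 10,000 cells per well in a 96-well plate. Pilot 1 to 1,000 ng/ml with Lipofectamine 2000 on one healthy donor, then compare everyone at three submaximal doses. Measure IFNB1 and IFIT1 by qPCR at 6 hours, with reagent-only controls and an IFNβ treatment to check downstream signalling.

Sendai Cantell, starting around 1 to 100 HA units/ml in your hood, is better if transfection is toxic or uneven. I'd skip poly(I:C), which also engages MDA5 and TLR3.

Match passage and confluence, and repeat on three separate days. Add more healthy donors if possible, since normal variation could easily exceed a subtle defect.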